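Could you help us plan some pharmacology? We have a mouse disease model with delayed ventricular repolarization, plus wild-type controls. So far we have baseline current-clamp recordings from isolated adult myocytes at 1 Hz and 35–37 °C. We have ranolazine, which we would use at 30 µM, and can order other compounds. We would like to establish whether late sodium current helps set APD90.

The usual approach is to add ranolazine and treat shortening as the test of late current involvement, but your concentration is expected to prolong mouse APD90. The drug inhibits the intended current and presumably others too. Although its best-known off-target, IKr, contributes little in mice, that does not make it selective. You could end up rejecting a correct hypothesis.

Here is the plan I would follow.

1. Order eleclazine and use it at 10 µM as your more selective probe. Write down two predictions: APD90 falls with eleclazine and rises with ranolazine.
2. Assign cells of both genotypes to each drug and to time-matched vehicle. Anticipate an eleclazine response in wild-type cells, because normal levels of late current appear sufficient to slow repolarization.
3. Run a pilot to estimate effect sizes. These expectations have a narrow evidence base, so check them in your own line.
4. Demonstrate block directly. Every ten seconds, depolarize from −120 to −20 mV for one second. Repeat with external sodium replaced by N-methyl-D-glucamine and subtract that record. Integrate the difference from 350 to 800 ms, divide by capacitance, and compare values with and without drug.
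5. Record action potentials using those same concentrations. Each cell's response is 100 × (drug APD90 − baseline APD90)/baseline APD90. Add triangulation, defined as APD90 − APD25, since early repolarization may barely change. In cells with excess late current, a fall in triangulation of roughly a fifth with eleclazine is a tentative planning figure.
6. Rule out drift with the vehicle group, then interpret the drugs together. Confirmed block with shortening supports a role for late current. Confirmed block with lengthening suggests additional targets, without identifying them.

Restrict your conclusion to the doses, pacing rate and preparation you use. Human repolarization differs, and ranolazine shortens QTc in people with long QT syndrome type 3.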